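Bare polymer nanoparticles can enter macrophages more readily after a saturating dose of fucoidan in serum-free medium. Nobody knows why. Since fucoidan is meant to block the receptors that capture protein-coated particles, this extra uptake can offset the blockade and make those receptors look unimportant.

Similarly, bacteria given aminooxyacetate to stop an enzyme from making hydrogen sulfide can release more of the gas. The compound probably inhibits related enzymes that consume sulfide, while other producers carry on. Each blocker can push up the very quantity it was chosen to bring down.

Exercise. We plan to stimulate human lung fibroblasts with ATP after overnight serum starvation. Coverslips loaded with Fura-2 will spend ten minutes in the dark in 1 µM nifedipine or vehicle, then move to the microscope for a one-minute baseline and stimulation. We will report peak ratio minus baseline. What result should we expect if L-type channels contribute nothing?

Solution. The design infers a contribution from the difference one blocker makes. Any second process that the blocker disturbs enters that difference too. Cytosolic Ca²⁺, like particle uptake or sulfide release, is a net result of several processes, so we cannot count on equal responses.

The analogy doesn't supply the direction. That takes a particular fact, supported by limited evidence: even 1 µM nifedipine can raise Ca²⁺ in lung fibroblasts. Here it would do so before recording begins. An elevated baseline or depleted stores could then shrink the ATP response, imitating channel block, while a continuing rise could enlarge it.

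To obtain an interpretable result, first depolarise with about 50 mM KCl in place of equimolar NaCl. Cells that respond to ATP but not potassium are unlikely to be using L-type channels. If both work, record fresh cells for two minutes before nifedipine and through its entire five-to-ten-minute wash-in, repeating with vehicle. A flat trace permits the ATP test. A rise calls for a structurally unrelated blocker, also tested alone.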